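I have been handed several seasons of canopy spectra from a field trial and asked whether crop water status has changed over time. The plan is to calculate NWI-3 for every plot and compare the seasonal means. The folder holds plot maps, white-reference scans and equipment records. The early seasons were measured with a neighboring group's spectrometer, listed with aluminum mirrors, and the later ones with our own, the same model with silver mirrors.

The mirror coating changes partway through the record, exactly where it could pass for a change in the crop. My index, (R970 − R880)/(R970 + R880), uses a band where silicon detectors respond weakly. Stray light and leftover dark signal may matter more there, and dividing by a panel reading does not remove them. That explanation is only plausible, and I cannot predict even the sign of an offset.

So I need to borrow the earlier unit again. I will trigger both together over plots spanning our wettest to driest values, with one panel and identical height, field of view and smoothing. Then I will plot borrowed minus ours against the average of the two. A level scatter means I add the mean difference to the later seasons. A sloping one means I use Deming regression, since both units have error. Plots from another day will show whether corrected differences settle around zero, and the conversion's uncertainty will go into every seasonal contrast.

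If the loan is impossible, I can compare treatments within sessions, but I must report early versus late as confounded.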